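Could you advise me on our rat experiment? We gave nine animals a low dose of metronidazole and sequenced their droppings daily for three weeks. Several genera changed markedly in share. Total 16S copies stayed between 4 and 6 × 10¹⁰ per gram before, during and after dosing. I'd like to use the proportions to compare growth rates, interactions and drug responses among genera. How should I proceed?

Go ahead with the standard log-ratio Lotka-Volterra fit. Its growth estimates become suspect when totals swing enough that their variance, after scaling by the mean, approaches 1. Antibiotics can cause that, but your range keeps it under 0.05.

Smooth away zeros and choose a stable reference genus present throughout. Ridge-regress each day's log-ratio change on the preceding proportions and dosing, tuning penalties on held-out rats, and confirm that forecasts beat assuming no change. You can then report growth alongside interactions and drug responses, each as a difference from the reference.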